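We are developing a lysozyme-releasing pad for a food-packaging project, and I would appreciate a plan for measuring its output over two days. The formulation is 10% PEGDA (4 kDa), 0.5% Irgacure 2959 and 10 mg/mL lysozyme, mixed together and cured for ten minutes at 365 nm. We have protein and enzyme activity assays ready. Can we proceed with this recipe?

Cure the lysozyme directly in the pads as planned, at its real working concentration. Photocuring can eliminate nearly all detectable release when proteins such as cytokines are present at tens of µg/mL, probably because radicals consume a limited amount. Your actual payload is hundreds of times more concentrated, so that loss should be negligible.

Place the pads in buffer and replace it completely at each sampling, frequently at first. Subtract protein-free pad readings, sum concentration times volume, and divide by the mass cast. Confirm function with your activity assay.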